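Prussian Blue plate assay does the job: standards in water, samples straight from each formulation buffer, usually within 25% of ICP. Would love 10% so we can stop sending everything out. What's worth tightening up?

Match the standards to the sample matrix first, especially its pH. At pH 7.4, Prussian Blue's peak reversibly shifts to shorter wavelengths within seconds and can read roughly a fifth lower than in water, which could explain much of your gap if neutral samples run below ICP. Salts and additives can also change the absorbance. If you have enough signal, dilute everything at least tenfold into one diluent, such as 10 mM acetate at pH 5, and check the final pH. Use pH 4 for albumin-coated particles, which aggregate near 5. Otherwise, make fresh standards and blanks in each formulation buffer. Comparing curve slopes in water and each buffer on one plate will show which ones matter.

Next, use an ICP-assigned stock of your own particles as the standard, with everything expressed as iron. Mix before sampling, prepare three independent dilutions, and read 200 µL per well at that medium's peak near 700 nm, keeping absorbance around 0.2 to 1.0. Keep the time between dilution and reading short and fixed, since neutral or alkaline samples can also fade over hours. Check for bubbles, and remember that surfactants change the meniscus and path length. Automatic path correction can mislead here because Prussian Blue absorbs in the near infrared.

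Then compare 10 to 15 samples with ICP. A consistent bias within one formulation can take a correction factor, while random scatter points to mixing or pipetting. If aged samples read low, ICP may be counting iron that is no longer blue. Within 10% is realistic for fresh, well-dispersed material. Once you're there, run a known control on every plate and send out only new formulations and occasional spot checks.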